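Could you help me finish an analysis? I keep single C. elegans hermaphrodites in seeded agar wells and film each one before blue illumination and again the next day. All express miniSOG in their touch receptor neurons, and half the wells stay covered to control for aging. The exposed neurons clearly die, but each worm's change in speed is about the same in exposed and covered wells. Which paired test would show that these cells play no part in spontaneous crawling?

Before choosing a test, find out whether your worms were normal in the first film. Touch neuron miniSOG can impair crawling without illumination. If it did here, killing the cells may have left little to lose, and pairing cannot recover a loss that preceded both recordings.

1. Repeat the schedule with background-matched, transgene-free worms alongside carriers, in both covered and exposed wells. Add a mec-4 loss-of-function mutant to prove that the wells reveal slowing.
2. Keep using hermaphrodites on food, and let them settle undisturbed for 30 minutes.
3. Most importantly, estimate unexposed carrier speed minus unexposed noncarrier speed, with a confidence interval accounting for plate and day.
4. Then calculate the exposed-minus-covered difference in speed change for carriers, and subtract the same quantity for noncarriers.

If carriers start slow, your null is inconclusive. Try an independent or lower-expression line, since the insertion or background could be responsible. If carriers match noncarriers throughout while the mutant lags, the null is informative. Labs differ on whether the dark defect appears, so let step 3 decide for your line.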